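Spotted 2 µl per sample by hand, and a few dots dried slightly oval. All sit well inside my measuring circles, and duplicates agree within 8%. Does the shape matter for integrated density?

No, a slightly oval dot is fine. Integrated density adds up the signal from every pixel in the circle, so the same amount of material gives essentially the same total whichever shape it dries in. Your dots sit fully inside the circles, and agreement within 8% is good for hand spotting, so keep them all and carry on.

When you quantify:

1. Use the same circle size for every dot, so each includes the same area of membrane.
2. Subtract local background using an identical circle on nearby blank membrane, since the empty space around each dot also contributes to the total.
3. Measure an exposure with no saturated pixels, because clipping makes a compact dot read lower than a more spread out one.

If you'd like rounder dots next time, lay the membrane flat, hold the pipette upright and let the drop wick in without dragging the tip. There's no need to repeat this blot for that.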